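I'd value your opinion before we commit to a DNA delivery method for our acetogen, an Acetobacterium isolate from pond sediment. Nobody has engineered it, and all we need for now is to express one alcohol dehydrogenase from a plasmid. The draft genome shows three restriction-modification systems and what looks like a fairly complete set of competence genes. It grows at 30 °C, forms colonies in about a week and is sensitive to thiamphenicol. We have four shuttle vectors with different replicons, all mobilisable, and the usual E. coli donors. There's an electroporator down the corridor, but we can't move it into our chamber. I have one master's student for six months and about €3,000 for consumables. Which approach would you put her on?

I'd put her on conjugation from E. coli. Your vectors are ready, the mating can be done inside the chamber, and DNA entering as a single strand partly escapes restriction. Electroporation is better established in Acetobacterium woodii, but three unknown restriction systems make it more of a gamble in your isolate.

Spend the first few weeks establishing selection. Find the lowest thiamphenicol concentration that stops a dense inoculum (try 5 to 30 µg/mL), and sort out donor removal, ideally with a diaminopimelate auxotroph such as WM3064. Meanwhile, get the methylome read by Nanopore or PacBio, allowing several hundred euros, so you know which motifs to avoid or protect.

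Test all four empty vectors in parallel. Dry the mating plates unsealed and inverted at 37 °C for one to two days, so they absorb the liquid, which probably keeps the cells in contact. Transfer may be rare, so start with plenty of cells: wash about 40 mL of mid-log donor free of antibiotic, take the pellet into the chamber, and mix with cells from about 40 mL of growing recipient. Spread the mix in about 100 µL on the dried, prereduced agar, with 0.3 mM diaminopimelate for the auxotroph. Mate for 24 hours at 30 °C, unbagged so the mix dries completely. Wash, then select without diaminopimelate on plates and in liquid, including each parent alone. Your isolate may respond differently to drying, so split an early mix between fresh and dried plates. Allow two to three weeks, and start a new round weekly so she isn't waiting on one result. Confirm restreaked colonies by plasmid PCR, 16S sequencing and absence of aerobic growth, then put the dehydrogenase into the best backbone.

If nothing appears by month three, use the methylome to remove recognition sites or express the isolate's methyltransferases in a donor lacking methylation-dependent restriction.

Electroporation is the fallback, and worth starting sooner if donor carryover proves troublesome. The machine can stay where it is: wash cells in anoxic 270 mM sucrose, fill and seal cuvettes in the chamber, pulse following an A. woodii protocol, and return them straight away for recovery.

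I'd leave natural competence as a side experiment at most, because many bacteria carry those genes without being transformable in the lab, and finding the trigger could take her whole six months.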